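It would be hasty to blame the donor when medium from blood cells treated with alpha-1-antitrypsin fails to dampen inflammatory signaling. At equal protein concentrations, some commercial preparations work and others do little, probably because purification leaves different amounts of a free thiol group. Matching materials on one number leaves their other properties free to decide the result.

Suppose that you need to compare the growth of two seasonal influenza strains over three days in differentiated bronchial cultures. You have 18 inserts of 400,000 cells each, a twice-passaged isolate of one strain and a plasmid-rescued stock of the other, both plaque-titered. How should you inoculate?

Titer, like protein concentration, equalizes just one property of differently prepared materials. Here the particular hazard is that an isolate can look unfit at a multiplicity of infection (MOI) of 0.01 or 0.1 yet keep pace at 0.001. Uncounted defective particles probably interfere in cells they share with intact virus, so lowering the dose should help.

1. Give each strain 400, 4,000 and 40,000 infectious units, in triplicate, for MOIs of 0.001, 0.01 and 0.1.
2. Declare 0.001 the primary comparison beforehand.
3. If any insert stays uninfected, triple the lowest dose for both strains.
4. Treat a deficit confined to higher doses as a probable stock artifact, and retest with an independent stock.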